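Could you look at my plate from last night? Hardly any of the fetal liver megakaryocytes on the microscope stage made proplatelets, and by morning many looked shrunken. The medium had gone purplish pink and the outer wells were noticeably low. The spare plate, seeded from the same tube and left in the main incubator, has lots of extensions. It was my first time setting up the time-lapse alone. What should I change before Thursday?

From your description, the stage plate lost CO2 and dried out. Purplish pink medium means it went alkaline, and low outer wells mean evaporation, which concentrates the salts and shrinks cells. Your spare plate shows the cells were fine. Both problems are common on a first run and fixable by Thursday.

Start with the gas. Check that the cylinder has pressure, its valve is open, the controller is set to 5%, and the tubing reaches a properly closed chamber. You should see bubbling in the humidifier bottle. A missed valve or loose line could explain both symptoms, since the gas also carries the moisture. If the stage has no CO2 supply, use a CO2-independent medium with your usual supplements, testing it on spare cells first. Adding 20 mM HEPES helps, but won't hold ordinary DMEM overnight in room air.

For evaporation, fill the humidifier and any chamber reservoir with warm sterile water. Use only central wells, with generous medium (about 1 ml in a 24-well plate), and put PBS in all the others. Keep the lid on. If you still lose volume, overlay with embryo-grade mineral oil, which lets CO2 through.

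Warm the chamber for an hour or two beforehand and check for 37°C with a probe in a dummy well, since overheating speeds drying and cooling suppresses proplatelets. Use dim phase contrast every five to ten minutes, with the light off between frames.

Before Thursday, run a medium-only plate overnight. If its colour and volume match an incubator plate by morning, you've very likely solved it. On the day, keep a spare again, include one stage well that you don't image, and check the colour after two hours. If only the imaged wells fail, reduce the light. Should the chamber still misbehave, leave the cells in the incubator until extensions begin, then film for two or three hours.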